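Recording current from a frog egg cell is meant to tell you whether the rhodopsin you put there pumps ions in the light. Yet a fluorescent protein joined directly to its tail can silence a good pump, possibly by obstructing it or keeping it from the surface.

Biochemists have a subtler problem when they test which proteins an enzyme decorates with ubiquitin. Six histidines added to the ubiquitin can suppress modification of one target, possibly through charge, while the positive control works beautifully. In both cases, a failure caused by the tag gets blamed on a natural protein.

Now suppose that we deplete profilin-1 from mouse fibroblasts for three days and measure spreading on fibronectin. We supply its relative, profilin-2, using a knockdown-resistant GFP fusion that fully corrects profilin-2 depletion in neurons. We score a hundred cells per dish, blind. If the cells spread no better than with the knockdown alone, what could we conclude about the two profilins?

We would be asking a modified molecule to speak for the natural one, in a job for which it was never checked. An attachment can hinder some contacts and spare others, so passing one test doesn't qualify it for the next.

Our fusion corresponds to the silent pump, and its success in neurons to the biochemist's reassuring control. Any interference would make the profilins look more different than they are. For this pair that is only a suspicion, though it can happen with the actin regulators ADF and cofilin-1, for reasons still unsettled.

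A fusion can fully rescue its own knockdown and yet fail to replace a paralog that the untagged protein replaces. So we could conclude only that this construct failed. Repeat with untagged, knockdown-resistant versions of each profilin, marking cells with separately produced GFP. Run the fusion alongside, compare expression by immunoblot, and include unrescued and control cells. Claim a specific role for profilin-1 in spreading only if it rescues while untagged profilin-2, adequately expressed and able to correct its own depletion, still fails.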